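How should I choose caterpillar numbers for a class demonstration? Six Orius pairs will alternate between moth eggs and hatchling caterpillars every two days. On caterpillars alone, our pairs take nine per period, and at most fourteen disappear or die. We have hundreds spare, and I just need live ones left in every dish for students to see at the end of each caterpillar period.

You would be applying figures from poorly fed bugs to recently well-fed ones, and earlier meals do affect later appetite. After moth eggs, Orius eats only about a third as many caterpillars, probably because it can wait on its reserves. That would matter if you were estimating intake or a prey-borne dose.

Your only requirement, however, is that caterpillars remain. Reduced feeding just leaves more of them, and the excess costs you nothing. Use your caterpillar-only maximum with an ordinary margin: twenty per dish, or 120 for each caterpillar period.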